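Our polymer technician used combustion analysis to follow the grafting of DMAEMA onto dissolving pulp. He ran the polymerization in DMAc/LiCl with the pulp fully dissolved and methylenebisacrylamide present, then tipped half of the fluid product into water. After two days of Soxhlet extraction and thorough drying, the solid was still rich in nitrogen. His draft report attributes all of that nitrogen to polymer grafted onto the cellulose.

High nitrogen readings arise from any nitrogenous polymer in the solid, attached or otherwise. Here, water can encase crosslinked PDMAEMA particles in cellulose. Extraction cannot dissolve them, and they may contribute most of the nitrogen. Being around 30 µm wide, they can still be cleared from his remaining liquid. He should dilute it fivefold in DMAc/LiCl, centrifuge (1,450 × g, ten minutes) and filter the supernatant (10–16 µm) before precipitating, washing and drying. Analyzing that solid beside the original will show how much the particles contributed.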